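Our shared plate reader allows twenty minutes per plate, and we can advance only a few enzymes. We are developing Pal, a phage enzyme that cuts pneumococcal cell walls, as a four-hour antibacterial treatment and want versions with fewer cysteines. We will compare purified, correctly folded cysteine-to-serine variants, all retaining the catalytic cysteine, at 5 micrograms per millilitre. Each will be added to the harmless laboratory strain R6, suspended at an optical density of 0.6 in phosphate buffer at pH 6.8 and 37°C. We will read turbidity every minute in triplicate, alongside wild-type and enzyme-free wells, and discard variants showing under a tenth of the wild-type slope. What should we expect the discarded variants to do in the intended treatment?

Twenty minutes of turbidity measures how quickly a dense suspension clears, whereas the treatment depends on how many cells die in four hours. That is twelve times longer, so a stable variant working at a twelfth of the wild-type rate could deliver as much cleavage as wild type does in the whole screen. If wild type clears the wells within a few minutes, which is plausible at this dose, even slower variants could catch up. A cell also needs only a local breach to die, well before its wall stops scattering light.

R6 is more than a passive substrate, because it carries its own amidase, the autolysin LytA. Wall damage and loss of cellular energy can unleash LytA, and enzyme released from lysed cells can attack their neighbours. A weak Pal variant could therefore start lysis that accelerates after a lag and is missed by an early slope. Enzyme-free wells account for spontaneous autolysis, but cannot show this delayed amplification. Clinical pneumococci generally carry LytA too, so it could contribute during treatment.

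Replacing cysteine with serine can destabilise a protein, and a variant that decays rapidly at 37°C would gain little from extra time. That may eliminate some, but these are correctly folded and retain the catalytic cysteine, so I have no reason to assume that slow means inactive. The phosphate buffer seems harmless to the comparison, since Pal works near neutral pH, needs no added metal and meets the same conditions in every well.

I think there is a real risk that the cutoff discards useful enzymes. More likely than not, some rejected variants that retain activity would kill substantially over four hours, possibly approaching wild type, although I cannot say which. Use the slopes to rank speed, but before discarding anything, run a four-hour viable count at the intended dose, with wild-type and enzyme-free controls in conditions that keep untreated cells alive. That needs no reader time, and it should decide which few advance.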